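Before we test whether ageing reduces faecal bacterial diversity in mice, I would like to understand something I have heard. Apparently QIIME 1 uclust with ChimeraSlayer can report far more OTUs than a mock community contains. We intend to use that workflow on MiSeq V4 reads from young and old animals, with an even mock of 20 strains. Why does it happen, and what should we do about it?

The processing is largely responsible. Mock reads that yield hundreds of spurious OTUs under uclust generally yield roughly a dozen or fewer under UPARSE or a denoiser. Chimeras that escape detection probably account for many of the extras, although that explanation is less certain. Uclust inflates faecal diversity too, even after light filtering, but you cannot assume it does so by the same factor.

Resist filtering until the mock reads 20. An aggressive cutoff can eliminate real strains and about half your faecal OTUs, and the mock cannot tell you how many of the latter were real.

First drop OTUs with under three reads, then those short of 0.005% of the dataset total. Verify all 20 strains. If a several-fold excess persists, search it for chimeras and contaminants and change to UPARSE, mothur or a denoiser.

Next, with ages hidden, bracket that cutoff using the mock and replicate faecal libraries. Lower it if known strains or recurring sequences with no sign of being artefacts or contaminants drop out. Report an age effect if it holds across cutoffs and at equal rarefied depth.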